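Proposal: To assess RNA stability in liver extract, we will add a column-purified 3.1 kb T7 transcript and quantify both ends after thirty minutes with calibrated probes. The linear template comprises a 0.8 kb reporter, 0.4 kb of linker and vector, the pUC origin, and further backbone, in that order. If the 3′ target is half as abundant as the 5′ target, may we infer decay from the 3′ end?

Review: This inference requires every molecule to start with both ends, although the far end is reached only by copying through a vector's working parts. Those parts may carry unrecorded stop signals, in which case everything beyond them is scarce from the outset. Here the two probes lie on either side of the origin, and column purification will keep long, unfinished transcripts. Sequence that was never made would be scored as degraded.

T7 polymerase can stop within a pUC origin on about half of its passes, probably because of a terminator-like element. The fraction may vary with orientation and conditions, but it could produce your entire predicted result without any extract.

Please take the origin out of the transcribed region. Either end the template before 1.2 kb and move the 3′ probe accordingly, or add at least 1.9 kb of insert and cut ahead of the origin. Verify one length on a denaturing gel after DNase treatment, and confirm equal amounts of both targets at time zero.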